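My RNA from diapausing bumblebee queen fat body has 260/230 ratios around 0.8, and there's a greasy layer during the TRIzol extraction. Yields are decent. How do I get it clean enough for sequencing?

The low ratio is most likely guanidine or phenol carryover, made worse by the fat in diapausing queens. Your existing RNA should be rescuable with a silica cleanup column. Alternatively, add 0.1 volume of 3 M sodium acetate (pH 5.2) and 2.5 volumes of ethanol, chill at −20 °C for an hour, spin, and wash twice with 75% ethanol.

For new extractions, I would do this:

1. Use no more than 30 to 50 mg of tissue per mL of TRIzol.
2. Before adding chloroform, spin the homogenate at 12,000 g for 10 minutes at 4 °C. Transfer the pink liquid from beneath the fat with a fresh tip, repeating if it is still greasy.
3. Add 0.2 mL of chloroform per mL, separate, and take only about three quarters of the aqueous phase. Extract that again with an equal volume of chloroform.
4. Add an equal volume of 70% ethanol and load onto an RNA column, with DNase treatment and an extra final wash.

Aim for a 260/230 above about 1.8, although it is unreliable below roughly 20 to 50 ng/µL. If it stays low and the pellets are gelatinous, suspect glycogen and precipitate with 2.5 M lithium chloride, which also loses small RNAs.

Warn the sequencing facility that insect 28S rRNA usually splits on heating, so intact samples can give a single main peak and a misleading RIN.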